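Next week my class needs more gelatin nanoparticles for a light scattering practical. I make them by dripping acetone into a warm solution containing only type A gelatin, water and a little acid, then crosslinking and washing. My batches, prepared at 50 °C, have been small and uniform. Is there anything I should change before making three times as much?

Most people would simply repeat the working recipe three times, and that is right here. Cooling gelatin to 37 °C first matters when particles form through its attraction to plasmid DNA in water, where hot mixing makes them larger and less even. Your solution contains no DNA, and acetone drives particle formation, so that rule does not carry over. Keep your usual temperature, pH, stirring and drip rate. Make three batches at the present volume, check the diameter and polydispersity of each, and pool those that agree.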